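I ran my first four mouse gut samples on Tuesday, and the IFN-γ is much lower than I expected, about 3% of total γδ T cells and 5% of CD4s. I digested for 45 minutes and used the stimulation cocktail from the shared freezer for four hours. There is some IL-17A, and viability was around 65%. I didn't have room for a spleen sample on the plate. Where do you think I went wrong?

You may not have gone wrong, since those frequencies can be normal in clean, unchallenged mice, especially if poorly responsive intraepithelial cells dominate your γδ gate. The IL-17A shows that stimulation worked at least partly. If IFN-γ really is low, I'd suspect digestion stress first, given 65% viability, then a weak cocktail.

Before using more gut, compare shared and fresh cocktail on splenocytes for four hours (50 ng/ml PMA, 500 ng/ml ionomycin and 5 µg/ml brefeldin A). Put some through your digestion too, and read IFN-γ in CD44-high T cells.

If fresh cocktail wins, replace the stock. If digestion hurts, try 30 minutes and wash promptly in cold medium with serum. If everything responds well, your numbers are probably real. Next time, include spleen, even on a second plate. If you specifically want IFN-γ from small intestinal RORγt+ γδ cells, give them three hours of IL-23 (40 ng/ml) before the cocktail, since they make very little unprimed.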